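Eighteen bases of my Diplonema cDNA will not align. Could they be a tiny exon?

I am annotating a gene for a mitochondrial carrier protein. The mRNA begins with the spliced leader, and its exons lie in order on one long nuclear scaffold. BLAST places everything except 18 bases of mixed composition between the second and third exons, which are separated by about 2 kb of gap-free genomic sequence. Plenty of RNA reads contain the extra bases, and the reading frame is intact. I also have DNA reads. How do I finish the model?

A small exon is the sensible first guess, and you can look for it in the usual way.

There is a situation in diplonemids where that guess misleads. In genes encoded in the mitochondrial genome, dense A-to-I and C-to-U editing can hide the end of a trans-spliced module from the aligner. There you would extend both neighbours, allowing those substitutions, before proposing a new piece. Your transcript has a spliced leader and comes from a nuclear scaffold. Only its protein goes to the mitochondrion, so mitochondrial editing does not touch this RNA. BLAST probably missed the stretch because it is too short for your seed length or significance cutoff.

1. Extract the genomic interval between the second and third exons, including the exon ends, in transcript orientation.
2. Search it for the 18 bases with a plain string search. If that fails, use blastn-short or trim a few bases from each end of the query, since the reported alignment boundaries may be slightly off.
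3. Inspect the hit. If it lies inside the interval, check for plausible splice sites on both sides, comparing them with well-supported introns from your species. If it directly adjoins a known exon, simply correct that exon's boundary.
4. Give the proposed junctions to a splice-aware aligner and remap the RNA reads. The best support comes from reads that cross the whole small exon and are anchored in both neighbours.
5. Confirm that the spliced model reproduces your cDNA and its reading frame, then add the exon and renumber the later ones.

If there is no hit, search the raw DNA reads and inspect their alignment across the interval, because an assembly error or a second allele could account for the difference. Leave the bases marked as unplaced until you have located their source.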